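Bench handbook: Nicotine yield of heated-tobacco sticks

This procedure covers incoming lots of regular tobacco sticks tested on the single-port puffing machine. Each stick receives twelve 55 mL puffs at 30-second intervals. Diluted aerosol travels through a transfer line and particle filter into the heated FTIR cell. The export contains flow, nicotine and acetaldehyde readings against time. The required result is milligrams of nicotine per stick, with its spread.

1. Begin every run with short, clean lines and an unused filter. Deposits can take up more nicotine as they build, even with a hot cell and steady cigarette checks.
2. Dilute enough to maintain filter flow, keeping nicotine above its quantification limit so that its tail remains visible.
3. Map ten or more consecutive sticks, plotting yield and lag (nicotine peak time minus acetaldehyde peak time). Drift is poorly characterised, so its onset must be found locally.
4. Obtain yields by multiplying total diluted flow by the time integral of background-corrected mass concentration, both at the same temperature and pressure. Peak-based estimates give only upper limits.
5. **Count stick one, and stop before the drift.** Never discard the start as conditioning, because a later plateau can reflect continuing loss. An untested working cutoff is lag rising by over one measurement interval, or yield dropping by over twice the standard deviation of replicate first sticks.
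6. Clean and repeat, since independent runs provide the spread. Report the mean of run averages, their standard deviation and the cutoff.
7. Run air-only puffs to detect carryover, and compare with pad chromatography, because even new filters can remove nicotine in droplets.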